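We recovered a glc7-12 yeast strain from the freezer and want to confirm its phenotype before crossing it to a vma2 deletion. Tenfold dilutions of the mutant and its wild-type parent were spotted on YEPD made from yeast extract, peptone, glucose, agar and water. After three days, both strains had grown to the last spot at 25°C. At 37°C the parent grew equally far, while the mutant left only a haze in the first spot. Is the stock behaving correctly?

Most people would first compare the mutant with its parent at each temperature and call it temperature-sensitive. That reading is right here, as we can see by working through how a spot forms.

Growth in a spot depends on how many viable cells were deposited and how well they divide on that medium at that temperature. Matching the starting densities controls the first factor. Dividing by the parent's growth on the same plate accounts for effects that both strains share. At each temperature, therefore, define:

w = mutant growth / wild-type growth.

A poor inoculum would lower w at both temperatures. An overheated incubator would tend to harm the parent too. A conditional defect gives w near one at 25°C and near zero at 37°C.

The remaining factor is the medium, which does not cancel if it helps only the mutant. That happens on YEPD buffered to pH 5, the usual medium for vma strains. There, glc7-12 and rsp5-1 single mutants grow at 37°C, and very poor growth appears when they also carry a vma deletion. These plates, however, contain no added buffer. The usual temperature sensitivity is expected, and the ordinary steps apply.

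1. Check the parent at 37°C. It reached the last spot, so the plate and incubator support growth.
2. Check the mutant at 25°C. It matched the parent, so comparable numbers of viable cells were deposited.
3. Compare the strains at 37°C. A haze in the densest spot can come from the deposited cells and a few residual divisions. With no colonies in the later spots, w is near zero.
4. Record the strain as temperature-sensitive on YEPD, and take cells for the cross from the 25°C plate.

The stock behaves as glc7-12 should. Go ahead with the cross at 25°C.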